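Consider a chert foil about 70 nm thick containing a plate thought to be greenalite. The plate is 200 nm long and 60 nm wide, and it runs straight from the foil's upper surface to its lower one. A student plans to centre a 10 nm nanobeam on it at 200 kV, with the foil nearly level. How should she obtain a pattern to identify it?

Index the first low-dose pattern. Spots come from crystals along the beam path, so a grain with quartz above or below it yields mineral reflections, quartz reflections and spots from electrons diffracted by both. That is when it can help to let quartz fade under the beam, as it reportedly does in some chert.

Here the plate reaches both surfaces and the probe fits inside it. The electrons therefore cross no quartz, and waiting removes nothing. She should record immediately, look for the 7.2 Å spacing and roughly 23 Å superlattice, and confirm with an X-ray spectrum.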